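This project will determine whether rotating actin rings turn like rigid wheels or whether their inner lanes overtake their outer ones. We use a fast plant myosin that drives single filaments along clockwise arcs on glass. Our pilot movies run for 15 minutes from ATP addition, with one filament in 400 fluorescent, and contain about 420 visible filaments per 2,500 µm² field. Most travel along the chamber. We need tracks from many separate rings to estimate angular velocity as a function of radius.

The pilot counts imply about 67 filaments/µm², far above the 5–20 at which straight-gliding actin starts moving collectively. Such crowding delays and suppresses rings, apparently by stabilising the streams aligned by perfusion. Longer movies could still contain only streams, so we will reduce the loading before collecting tracks.

1. Using sparse actin, we will increase motor loading until curvature plateaus. For κ degrees/µm, 115/κ µm gives a rough lower estimate of ring diameter, which will guide our field size.

2. We will target 15 filaments/µm², starting with about 2.4 µM unlabelled filamentous actin and a fluorescent trace. Density will be calculated for every chamber as labelled count / (area × labelled fraction). Our target corresponds to roughly 94 visible filaments per field.

3. Actin will bind without ATP, and unbound filaments will be washed out before ATP is added. Methylcellulose, which can destabilise rings at 0.5% or more, will be omitted.

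4. Recording will cover 20 minutes from ATP addition under low illumination. Only rings present after ten minutes will be scored, because some early ones dissolve.

5. Eligible rings must stay in place and turn clockwise. Persistent streams will prompt a lower density and a check of the wash, whereas independent circling will prompt a higher density.

6. Within each ring, we will calculate angular velocity as tangential speed divided by radius. Rigid rotation predicts a constant value, while uniform gliding speed predicts a value inversely proportional to radius. Backward runners, perhaps a tenth of filaments, will be analysed separately.

The density target rests mainly on one motor, and the lower limit is unknown. We will therefore check ring yield on either side of it before the main acquisition, and again if the motor, filament length or additives change.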